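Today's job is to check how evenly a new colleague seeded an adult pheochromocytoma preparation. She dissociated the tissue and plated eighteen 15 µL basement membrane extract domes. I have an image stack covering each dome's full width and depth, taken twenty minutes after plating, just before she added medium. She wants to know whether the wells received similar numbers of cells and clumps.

Do I need pictures of the surrounding plastic? I would in older cultures, where cells can leave the matrix, organoids can appear outside from about two weeks, and a network inside can contract into a misleading cluster. These stacks, though, were taken twenty minutes after plating, before any medium went in. Nothing has had time to migrate or contract, so the domes hold what she seeded. I'll count cells and clumps through each stack with the same size rules, avoid counting objects twice across planes, and compare the totals between wells.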